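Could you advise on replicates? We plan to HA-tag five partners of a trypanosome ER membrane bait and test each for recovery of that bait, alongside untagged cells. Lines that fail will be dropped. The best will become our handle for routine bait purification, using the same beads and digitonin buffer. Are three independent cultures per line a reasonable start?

Sticky beads are the usual worry, but your untagged cells cover that. Dropping every failure is more interesting, since rigid filters lose unconventional positives. Searching only essential genes in heat-sensitive cells, for example, misses genes needed only when hot. Likewise, true subunits can fail reverse pull-downs. Labs disagree on this, so membership claims need checking by native co-migration, with untagged controls and reduced detergent for missing bands.

However, you are choosing a purification handle. A real subunit that cannot recover the bait under your working conditions is still useless for that job. Run your three cultures, rank by bait yield and drop the failures, recording them as unsuitable handles with membership undecided.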